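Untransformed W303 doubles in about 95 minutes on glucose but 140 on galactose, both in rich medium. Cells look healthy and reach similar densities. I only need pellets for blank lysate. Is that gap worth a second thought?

No, that gap is normal. About 95 minutes on glucose and 140 on galactose is what you'd expect from healthy W303 in rich medium. Galactose has to go through the Leloir pathway before entering glycolysis and supports slower fermentation, so the cells take longer to divide even though they reach a similar density.

Go ahead and make your pellets. Grow the blank in the same sugar as the samples you'll compare it with, since carbon source changes the protein background, and harvest at the same OD rather than after the same time. Going from an OD600 of 0.2 to 0.8 will take a little over three hours on glucose and nearly five on galactose, plus any lag. Growing the overnight in the same sugar keeps that lag short.

Wash the pellets once in cold water and freeze a few spares at minus 80°C, so you won't need another culture for the next blank.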